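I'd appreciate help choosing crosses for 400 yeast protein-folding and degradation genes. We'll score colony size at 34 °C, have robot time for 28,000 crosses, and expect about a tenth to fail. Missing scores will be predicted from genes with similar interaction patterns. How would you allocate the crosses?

You'll be recognizing patterns with about two thirds of each one missing. Wherever gaps fall independently, the portion visible in both of two patterns is the coverage squared, and matching on so little probably selects some false neighbors.

Scattered crosses would leave your genes roughly 40 mutual partners, so real interactions could be washed out by scores from unrelated genes.

Below about half coverage, a random reference panel can give better predictions. The evidence from different labs is mixed, so first simulate both designs repeatedly on a dense map, including your failure rate.

Unless that favors scattering, choose 75 genes at random and cross each with all 399 others. That makes 27,150 distinct crosses and gives about 60 mutual partners after failures. Devote the other 850 to random pairs with neither gene in the panel. Leave their scores out when computing similarities and features, then check their correlation with your predictions.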